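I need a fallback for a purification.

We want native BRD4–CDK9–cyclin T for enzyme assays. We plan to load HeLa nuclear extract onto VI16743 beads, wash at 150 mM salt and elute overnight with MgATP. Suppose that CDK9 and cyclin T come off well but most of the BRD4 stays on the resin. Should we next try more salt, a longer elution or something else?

Your elution frees one component and relies on the rest following. A protein with its own grip on the immobilized compound won't follow, because the competitor addresses a different site.

The retained BRD4 may therefore never have been in your complex. Harsher elution could cost you intact material while adding free BRD4.

VI16743, in common with kinase ligands of very different structure, enriches BRD2, BRD3 and BRD4 together, probably through their bromodomains. Consider them putative direct binders, although CDK9 is present and the ligand may not resemble acetyl-lysine. Blot the spent resin for all three, then try increasing concentrations of a BET bromodomain inhibitor. Release would support direct binding. In that case, test adding it during loading and elution, which should favour BRD4 held through CDK9, and check by gel filtration that the three components travel together.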